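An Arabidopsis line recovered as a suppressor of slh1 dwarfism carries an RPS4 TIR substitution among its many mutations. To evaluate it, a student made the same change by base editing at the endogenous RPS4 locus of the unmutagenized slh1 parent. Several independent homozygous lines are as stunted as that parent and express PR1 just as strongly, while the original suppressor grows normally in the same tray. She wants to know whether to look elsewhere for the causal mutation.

A receptor's apparent activity depends on the conditions in which it is expressed. An overexpressed pair in tobacco can kill cells despite a TIR defect, which is why such results need a companion test of the isolated domain. Here, however, the substitution sits at the endogenous locus, and the readout is the very phenotype used in the screen. If the change were sufficient for suppression, the edited plants would recover. They remain stunted, so the ordinary reading holds and no fragment assay is needed. She should go on to map the suppressor.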